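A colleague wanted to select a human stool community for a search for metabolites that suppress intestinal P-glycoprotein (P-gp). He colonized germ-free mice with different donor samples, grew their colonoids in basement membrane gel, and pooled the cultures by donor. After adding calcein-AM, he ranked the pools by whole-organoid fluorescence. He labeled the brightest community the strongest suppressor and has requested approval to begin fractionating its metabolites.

Rebuild the ranking from directional transport of a substrate that needs no enzymatic activation before fractionating anything. Calcein signal depends on ester cleavage, and a microbial community can induce carboxylesterases strongly while also increasing P-gp. The supposed best suppressor could therefore be an inducer. Gel-grown colonoids also usually secrete into a sealed central cavity, so pumping does not remove substrate from the measured object.

Adding an inhibitor to the existing assay may not rescue it. A simple kinetic description gives an inhibited-to-vehicle ratio of 1 + p/(h + d), where p represents pumping, h hydrolysis and d passive escape. A community that accelerates hydrolysis would still look like a suppressor.

The revised selection should run as follows.

1. Establish separate cultures from each mouse, because pooling hides variation between animals.
2. Measure esterase and P-gp expression at the passage being assayed. Determine initial calcein-AM cleavage rates in lysates, normalized to protein. These can expose a confounder, but dividing the old scores by them will not repair the ranking.
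3. Seed permeable inserts, stain for P-gp together with an apical marker such as ezrin, and verify barrier integrity for every donor group.
4. Apply digoxin to either side in parallel inserts and sample the opposite chamber over time. Include tariquidar and vehicle conditions. Cyclosporine A would be less selective.
5. Obtain permeability by dividing the linear appearance rate by membrane area and initial dosing concentration. Divide the basolateral-to-apical value by the reverse value, and confirm that tariquidar moves this ratio toward one.
6. Rank communities by inhibitor-sensitive efflux against germ-free controls. Resolve disagreements with apical P-gp staining before choosing one.

Direct evidence that esterases cause such brightness differences is thin, and the lysate measurements will help assess that possibility. For now, the record should say that the pools differ in fluorescence and that hydrolysis and efflux have not been separated.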